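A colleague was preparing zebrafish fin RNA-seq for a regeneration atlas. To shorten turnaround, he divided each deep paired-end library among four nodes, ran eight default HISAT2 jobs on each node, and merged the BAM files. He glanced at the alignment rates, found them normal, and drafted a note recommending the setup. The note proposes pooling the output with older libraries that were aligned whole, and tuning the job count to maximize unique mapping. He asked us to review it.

Tuning for unique mapping would reward the aligner for overlooking alternatives. HISAT2 reuses the splice sites it discovers, and these seem chiefly to expose competing placements instead of resolving them. A job given a small share of the library discovers fewer, so some reads lose their second placement and pass as unique. Pooling these files with the older ones would also build a processing difference into the atlas.

His check could not reveal this, because alignment rate typically moves by under a tenth of a percentage point. Meanwhile, secondary alignments may fall by about a tenth and unique reads may climb by one or two percent. Those guides come from limited human data, and the explanation is an inference, so he needs his own zebrafish measurements. We request these revisions.

1. Describe the setup as 32 independent processes, since each job learns separately even on a shared node.
2. Choose a typical library and align it whole, at the lowest job count under consideration, and at 32. Do not extrapolate proportionally, as four times the jobs may give less than twice the shift.
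3. Tabulate 100 × (merged − unsplit) / unsplit for unique reads and for secondary alignments. Check whether the unique gain is roughly balanced by a loss of multimapped reads.
4. Join unique reads between runs on name and mate, tally those whose chromosome or coordinate changed, and compare mismatch rates.
5. Look into any shift that runs the other way or greatly exceeds the guides above.
6. Settle on a few multithreaded processes, perhaps one per socket, and apply that layout to old and new libraries alike.

He could also try `--no-temp-splicesite` with a shared junction list in both whole and divided runs. That should remove the cause, but it is unverified and needs the same comparison.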